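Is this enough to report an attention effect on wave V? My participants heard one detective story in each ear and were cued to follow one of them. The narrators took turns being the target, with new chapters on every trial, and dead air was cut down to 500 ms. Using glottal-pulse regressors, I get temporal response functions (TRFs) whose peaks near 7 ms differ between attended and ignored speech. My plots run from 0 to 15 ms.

Not yet. Replot with several hundred milliseconds of negative lag. If the curves separate slowly well before zero, you have contamination. Pauses of 500 ms still trigger cortical offset and onset responses that change with attention, and deconvolution spreads them right through your window. Glottal-pulse regressors tend to make this worse, although nerve-model regressors are affected too. The evidence is limited, so read the size and sign from your own curves.

Here is what to do.

1. Collect data with each chapter both attended and ignored, in counterbalanced order. Chapters from the same narrator can differ enough to mimic your effect.
2. Run a causal first-order Butterworth filter at 30–2000 Hz over the continuous EEG. Then epoch and correct clock drift.
3. Search each story's audio for silences longer than 490 ms.
4. Overwrite the EEG with zeros during every one, whichever ear it occurs in and whatever the other ear hears. Do not splice anything out. Both TRFs must use this same EEG. Report the percentage zeroed, as heavy masking can lower amplitudes.
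5. Build regressors from modeled auditory nerve rates, summed across characteristic frequencies and resampled to the EEG rate.
6. Per condition, take `TRF = IFFT[Σ b·conj(X)·Y / mean(|X|²)]` across trials, where X is the regressor spectrum, Y is the masked EEG spectrum, and b is inverse EEG variance normalized to a sum of one. Move the TRF later by the model's latency.
7. Overlay masked and unmasked TRFs. Also average unmasked 1–20 Hz EEG around pause starts by condition, looking near 100 ms and after speech resumes.
8. When the baselines match, compare the maxima between 4 and 9 ms.

If the difference vanishes, confirm an enhanced cortical negativity near 100 ms for attended speech and calculate a Bayes factor. It may be inconclusive, and scalp EEG cannot exclude every brainstem effect.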